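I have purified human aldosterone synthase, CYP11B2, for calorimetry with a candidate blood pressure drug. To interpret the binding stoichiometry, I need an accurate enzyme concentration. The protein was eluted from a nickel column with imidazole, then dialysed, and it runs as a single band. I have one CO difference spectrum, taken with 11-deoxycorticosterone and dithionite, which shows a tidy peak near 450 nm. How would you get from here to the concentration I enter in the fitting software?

Base it on the substrate-saturated enzyme without reduction. Like CYP11B1, CYP11B2 is incompletely reduced by dithionite. Whatever stays oxidized cannot bind CO and is invisible in a difference spectrum, however tidy the peak. Your existing value is therefore probably low, which would exaggerate the number of drug molecules bound per enzyme.

1. Set up two aliquots of roughly 1 µM at room temperature in 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cuvettes, and take absolute spectra against a matched protein-free blank whenever you add anything.

2. Look for a starting peak near 417.5 nm. One near 392 nm suggests that something substrate-like is already bound.

3. Bring the first aliquot to 400 µM 11-deoxycorticosterone using concentrated DMSO stock. Check that the peak shifts to about 392 nm and that further steroid has no effect. If a shoulder lingers at the starting position, check for leftover imidazole.

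4. Multiply A393 by the dilution factor and divide by 0.096 to obtain the stock in µM.

5. Give the second aliquot 5 mM Cymal-5 with no steroid. This detergent permits full formation of the reduced CO complex in wild-type CYP11B1. It still needs testing in CYP11B2, so your spectra must decide whether it works.

6. Add a few grains of fresh dithionite, record a scan, and gently bubble CO in a hood. Follow the peak near 448 nm until it is highest. A persistent 392 nm band signals unfinished reduction, and a bump at 420 nm suggests inactive P420.

7. If conversion is complete, subtract the scan taken before CO and calculate µM as (ΔA450 − ΔA490) × dilution factor / 0.091.

Agreement between the aliquots supports your number. If reduction falls short or P420 accumulates, regard the CO result as a minimum and enter the value from step 4. That value uses a general P450 coefficient and may include inactive heme, so it depends on pure protein and a clean spectral shift. Keep Cymal-5 out of the calorimeter and activity assays, since it may occupy the active site.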